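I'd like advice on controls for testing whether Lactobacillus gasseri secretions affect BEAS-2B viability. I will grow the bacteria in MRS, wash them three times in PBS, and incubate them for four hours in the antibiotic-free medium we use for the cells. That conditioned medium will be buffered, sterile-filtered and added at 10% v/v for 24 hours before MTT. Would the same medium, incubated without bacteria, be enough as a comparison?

Your bacteria are washed and moved into the cells' own medium before you collect anything, so the MRS stays behind. That makes your proposed control the right one.

A 10% dose would be trouble if it were spent MRS, since about 3% of that broth alone halves the BEAS-2B signal in a day. You would then need to find a tolerated broth concentration first. Here the carrier is what the cells already live in, and an MRS titration would tell you nothing about your treatment.

Split one batch of medium, add washed bacteria to half, and incubate both halves for four hours. Bring them to the same pH and filter them identically. Add each at 10% to replicate wells, with untreated cells and cell-free blanks on the same plate. After 24 hours, subtract the blanks and express the conditioned-medium signal as a percentage of the matched control. Repeat with independent bacterial preparations.

Go ahead at 10% with the control you described.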